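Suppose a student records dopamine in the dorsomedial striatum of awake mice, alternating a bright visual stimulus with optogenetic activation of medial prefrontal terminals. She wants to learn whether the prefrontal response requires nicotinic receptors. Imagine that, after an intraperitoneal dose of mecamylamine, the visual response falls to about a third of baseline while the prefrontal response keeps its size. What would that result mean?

**1. What would the smaller visual response establish?**

Provided that vehicle has no such effect, it would show that visually evoked dopamine is sensitive to the drug. It would not locate the drug's action or demonstrate a complete block under the fiber.

**2. Could she call the prefrontal response non-nicotinic?**

No, that label would probably be wrong. This response stays essentially intact after 10 mg/kg systemically, yet loses about 60% when mecamylamine is infused where it is recorded. One possible explanation is that intense stimulation overcomes a partial block, but the protocols differ in dose, timing and handling too, and the reason remains open.

**3. What should she do next?**

She should use an optofluid cannula to stimulate, record and deliver drug at one spot. After a baseline, she should begin infusing 2 µg/µL mecamylamine at 0.06 µL/min and retest roughly 10 minutes later. The same mice need matching saline infusions. If the loss exceeds that with saline, and an unrelated blocker such as DHβE agrees, she should report support for a nicotinic component.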